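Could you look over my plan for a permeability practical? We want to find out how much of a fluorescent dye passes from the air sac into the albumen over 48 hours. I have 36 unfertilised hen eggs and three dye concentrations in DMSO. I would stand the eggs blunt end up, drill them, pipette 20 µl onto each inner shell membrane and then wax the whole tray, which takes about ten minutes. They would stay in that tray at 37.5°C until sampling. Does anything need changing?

Your tray arrangement is fine. Upright waiting matters when an egg contains an early embryo, around day 4, which floats just below the air sac. Bench experience suggests that minutes in that position after a DMSO dose can kill it, so those eggs are each sealed and laid flat immediately. Yours are unfertilised, so there is no embryo to harm, and standing them up keeps the drop on the membrane you are testing.

1. Candle the eggs, reject cracked ones and outline the air sacs.
2. Randomly assign nine to each concentration and nine to DMSO alone, mixing their tray positions.
3. Disinfect, drill and dose them. Note any punctured membranes, because a leak would look like permeation.
4. Wax the batch and keep it upright in the dark for 48 hours.
5. Collect the albumen through the pointed end, in dosing order, avoiding the dyed membrane. Mix it and measure its volume.
6. Read fluorescence against standards prepared in blank albumen. Multiply concentration by albumen volume and divide by the amount applied to obtain the fraction recovered there.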